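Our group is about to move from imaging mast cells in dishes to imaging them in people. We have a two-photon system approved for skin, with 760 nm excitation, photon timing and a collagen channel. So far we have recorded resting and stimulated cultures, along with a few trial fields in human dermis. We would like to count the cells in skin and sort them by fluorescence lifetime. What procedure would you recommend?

Each image is built from photons emitted by the cells' own fluorescent molecules. Their arrival times give the lifetime, while their number decides whether you notice a cell and can fit it at all. A dim population can therefore be common in tissue yet scarce in your results.

Your dishes may mislead you about which population that is. Without IgE sensitization, resting cultures have long lifetimes and are the brighter ones. In living dermis, for reasons still unknown, short-lifetime cells are about 2.5 to 2.7 times brighter. Design the acquisition around the long-lifetime cells.

Begin with a pilot near capillary loops, roughly 80–120 µm below the surface. Look for granular bodies around 10 µm in diameter, and examine holes in the collagen image for round cells that barely stand out.

Fit each decay with two components, and weight their lifetimes by their amplitudes: τm = (a1τ1 + a2τ2)/(a1 + a2). Use above 1,000 ps and below 800 ps as starting groups, adjusting them to your histogram. In allergic skin the long group may center just under 1,000 ps. Check morphology too, because elastin appears near 1,600 ps and other immune cells overlap with mast cells.

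Now make the decisive measurement, which is the binned photon count of each group at comparable depth. Calculate exposure as pilot time × required photons / pilot photons from the dim group, and choose a threshold that retains it. It will need almost three times the exposure or binned area of the bright group. Keep power safe and constant, since signal follows its square.

Afterward, image some fields again for longer with a more lenient threshold. If the long-lifetime proportion increases, revise your settings and repeat.

The expected ratio comes from forearm skin on a single instrument, so trust your own pilot if it differs. Report the counts as lifetime groups, because their link to activation is unproven in tissue.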